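A lysate rescue assay is meant to show whether a purified oxygenase works, by lending it partner proteins from broken cells. Too much enzyme can make a good preparation seem inactive, probably because the excess ties up partners and leaves few complete complexes.

Software that estimates immune cells from tumour RNA can also understate what is there. Similar cell types draw on one shared signal, and a few extreme genes can steer it toward one type at the other's expense.

The mechanisms differ, but both readouts reflect how something limited gets shared out.

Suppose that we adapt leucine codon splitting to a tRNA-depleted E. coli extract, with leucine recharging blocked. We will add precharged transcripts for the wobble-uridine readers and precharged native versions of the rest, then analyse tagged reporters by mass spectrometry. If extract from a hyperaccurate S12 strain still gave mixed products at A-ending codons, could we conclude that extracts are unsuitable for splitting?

Here, reading events are being shared out, and native modifications probably tilt the division as the extreme genes do. A good transcript, like the good enzyme, could appear to fail, and we would blame the extract for our choice of tRNAs.

In purified translation, natives invade transcripts' codons despite hyperaccurate ribosomes, which catch third-position G:A mismatches and miss C:A. Evenly matched transcripts give a cleaner split. Extracts may behave likewise, so test this before rejecting them.

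1. Prepare every leucine isoacceptor as a transcript, and keep the hyperaccurate extract.
2. Charge each tRNA with a different leucine isotopologue, and confirm equal charged amounts.
3. Translate one reporter per codon with the hybrid and all-transcript sets, starting at 5 µM per tRNA.
4. Correct for isotope overlap and calculate each reader's share. Adopt the all-transcript set if the intended readers now dominate.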